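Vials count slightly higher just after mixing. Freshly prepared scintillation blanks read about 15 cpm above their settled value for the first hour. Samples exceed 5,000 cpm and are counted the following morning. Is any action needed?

No action is needed. An extra 15 cpm is at most 0.3% of a sample above 5,000 cpm, and it has disappeared long before you count. For comparison, the random counting error on a one-minute count at 5,000 cpm is about 70 cpm, or 1.4%, so you couldn't pick out the excess even if you counted straight away.

A small signal that fades over the first hour is typical of brief chemiluminescence when the cocktail is mixed, or of photoluminescence from handling the vials under room lights. Standing them overnight is the standard remedy for both, so your routine already takes care of it and there is no need to work out which it is.

Keep preparing the blanks alongside the samples, with the same cocktail and volumes, and count them together the next morning so that you subtract the settled background. If you ever need a same-day result, an hour or so in the dark will clear this excess, although samples on filters may still need their usual soak to give stable counts.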